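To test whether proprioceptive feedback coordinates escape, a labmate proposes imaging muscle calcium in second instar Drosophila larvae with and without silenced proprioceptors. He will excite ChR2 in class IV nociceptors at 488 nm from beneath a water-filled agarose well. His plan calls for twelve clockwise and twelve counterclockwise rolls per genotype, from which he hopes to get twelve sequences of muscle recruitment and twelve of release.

The recruitment half is sound. He should use contracting views and check that identifiable muscles brighten and shorten in a repeatable order in controls.

The release half is likely to fall short. Matching directions does not match phases, and this setup shows the facing muscles entering the bend in about four of every five rolls. His 24 control rolls would supply around five release sequences. The others cannot be trusted to show when activity stops, and may miss some transverse muscles active in the opposite phase.

He should first classify about 20 rolls per genotype. If release is seldom visible, he can test whether far-side stimulation flips the proportions, although his imaging light will still excite ChR2 and success is uncertain. Next comes more recording, at a tentative, untried six rolls per release sequence. That means 72 per genotype and many more animals.

Activating the downstream Goro neurons is the fallback. It misses some rolling pathways and has not been shown to increase relaxing views. He should enlarge the collection, changing triggers only if cost demands it and a repeat count shows a gain.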